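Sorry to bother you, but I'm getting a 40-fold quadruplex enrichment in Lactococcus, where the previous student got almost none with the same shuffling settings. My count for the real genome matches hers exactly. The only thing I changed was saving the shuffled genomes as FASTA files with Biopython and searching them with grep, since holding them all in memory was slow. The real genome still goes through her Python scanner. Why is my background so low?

Most likely grep is missing motifs that cross line breaks. Biopython wraps FASTA sequences at 60 characters, and grep searches one line at a time, whereas the Python scanner presumably sees a continuous sequence. However, for motifs of 20 to 30 bases, wrapping loses only about a third to a half of the hits. That gives up to twofold enrichment, so 40-fold suggests a second difference in the search.

Check the pattern first. Plain grep treats unescaped braces and parentheses literally, and grep -E doesn't support all Python syntax, so a copied expression can match little or nothing. GNU grep -P is the closest equivalent. Next, check whether her scanner searches both strands, ignores case or counts overlapping matches, since grep does none of these by default. Also, grep -c counts matching lines, so an unwrapped chromosome gives at most one hit. If your background counts are all zero or one and your real count is around 40, that would explain the whole effect. If her scanner uses a score such as G4Hunter, grep cannot reproduce it.

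The quickest test is to write the real genome out through the same Biopython code and run your exact grep command on it. It should return her count. If it falls short, save it in the "fasta-2line" format and count with grep -oP piped to wc -l. Any remaining gap points to strands, case, overlaps or the motif definition. If the counts agree from the start, check that the shuffled files have the original length and base composition.

For the final analysis, I would drop grep and pass each saved shuffle to her scanner, reading one at a time with SeqIO.parse and keeping only the count. That solves the memory problem and treats both sides identically. Lactococcus is AT-rich, so small expected counts are normal and ratios can be unstable. Report the raw counts and the spread across shuffles too. I expect her result will return.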